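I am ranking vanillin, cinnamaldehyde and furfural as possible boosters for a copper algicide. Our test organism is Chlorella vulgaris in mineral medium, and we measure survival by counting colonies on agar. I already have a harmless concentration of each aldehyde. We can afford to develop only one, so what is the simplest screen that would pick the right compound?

Most people would soak the cells in each aldehyde for a day, add copper and rank the counts. That risks rejecting your best compound, because a head start can turn a sensitizer into a protectant. Methylglyoxal appears to behave this way in *Mycobacterium tuberculosis*, where it increases killing when added alongside copper. Adding everything together is no safer, since para-hydroxybenzaldehyde sensitizes that bacterium when given a day ahead and seems to protect when given simultaneously. The protection is only loosely documented, and algae may respond differently.

Screen each candidate both 24 hours before copper and together with copper, using one starting culture. Include several copper concentrations, plus untreated and single-compound controls of matching age. Plate a wide dilution range so that unexpectedly high survival remains countable.

Score each condition as log10(combination / aldehyde only) − log10(copper only / untreated). Extra killing gives a negative score, and protection gives a positive one. After independent repeats, rank the six pairings of compound and schedule, and choose one whose timing your product can deliver.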